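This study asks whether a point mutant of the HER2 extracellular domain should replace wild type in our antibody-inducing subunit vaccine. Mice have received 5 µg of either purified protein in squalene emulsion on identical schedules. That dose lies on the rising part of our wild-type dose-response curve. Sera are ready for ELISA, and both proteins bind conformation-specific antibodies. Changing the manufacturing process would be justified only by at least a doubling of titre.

The analysis will be a direct comparison of the two groups. An additional delivery format would be warranted if the antigens tied in a potent adenoviral vector, where abundant production within each transduced cell may conceal a better design even after dilution. These animals received a fixed amount of protein at a dose that leaves room for improvement. No vector is producing antigen, so that concern does not apply.

Sera will be coded and titrated on plates coated with wild-type HER2, with both groups represented on every plate. Each mouse will contribute one log10 titre. We will calculate the difference in group means and its Welch 95% confidence interval, then back-transform these to a mutant-to-wild-type ratio.

If the upper limit is below two, we will drop the mutant without trying another platform. Otherwise, an interval wholly above one will prompt a confirmatory immunisation, followed by tumour protection testing if a worthwhile gain holds. An interval containing both one and two will be reported as inconclusive and will call for a larger repeat in the same format.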